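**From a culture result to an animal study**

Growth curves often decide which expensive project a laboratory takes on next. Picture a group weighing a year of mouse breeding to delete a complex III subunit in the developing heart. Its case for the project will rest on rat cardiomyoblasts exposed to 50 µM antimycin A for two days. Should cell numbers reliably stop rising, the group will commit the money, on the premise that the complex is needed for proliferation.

That premise is only as sound as the link between the drug's effect and its intended target. In rat H9c2 cardiomyoblasts, arrest under these conditions depends on the lot of antimycin A, with some lots stopping DNA synthesis and others permitting nearly normal proliferation. A perfectly repeatable curve from one vial thus leaves the role of complex III unproven.

The proper preliminary experiment compares several lots from different suppliers at once. Grow all cultures in one serum batch, take a baseline, and apply each lot at 50 µM, with DMSO and 10 µM rotenone as controls. Count nuclei and measure BrdU labelling at 24 and 48 hours, drawing a separate curve for each lot.

Conflicting curves cannot be resolved by majority, because an arresting lot might be the stronger complex III inhibitor. Oxygen-consumption titrations and an unrelated inhibitor, such as myxothiazol, are the first things to try. The group should run the lot comparison before ordering mice, and use arrest to justify the breeding only if it tracks respiratory inhibition and recurs with the second inhibitor.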